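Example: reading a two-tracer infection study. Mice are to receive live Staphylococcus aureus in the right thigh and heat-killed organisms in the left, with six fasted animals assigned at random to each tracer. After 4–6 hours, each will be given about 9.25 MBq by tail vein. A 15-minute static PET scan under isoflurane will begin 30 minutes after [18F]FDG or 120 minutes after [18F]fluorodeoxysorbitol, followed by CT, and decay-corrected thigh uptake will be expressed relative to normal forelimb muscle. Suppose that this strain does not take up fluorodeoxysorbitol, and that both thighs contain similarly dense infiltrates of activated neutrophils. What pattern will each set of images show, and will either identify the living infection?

The two tracers are retained for different reasons, so it helps to follow each from the tail vein. FDG enters cells through glucose transporters and is trapped after phosphorylation. Activated neutrophils take it up avidly, whether they were recruited by living or dead bacteria. Fasting reduces competition from glucose and lowers muscle uptake, and 30 minutes is enough for inflammatory contrast to develop.

Live S. aureus can also accumulate FDG, which might tip the balance to the right. To separate the thighs reliably, however, the bacteria would need to rival the uptake of a dense neutrophil infiltrate. Each bacterium has only a few thousandths of a neutrophil's volume, so at ordinary burdens I would expect a modest addition at most.

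Fluorodeoxysorbitol is retained by bacteria with the appropriate sorbitol transport system, chiefly Enterobacterales. Neither this strain nor the neutrophils will trap it appreciably, so it passes through extracellular fluid and leaves mainly in the urine. Leaky, oedematous tissue could hold a little extra, but by 120 minutes most will have cleared. Because the forelimb background will also be low, that residue could lift the ratio somewhat above one, probably on both sides and without a strong focus. Keep the thigh regions clear of the bladder, whose activity could spill into them.

I would expect FDG to show two bright thighs, with similarly raised ratios to forelimb muscle, alongside normal brain, urinary and variable heart activity. Fluorodeoxysorbitol should show both thighs at or near background, with activity mainly in the bladder, kidneys and some gut. Neither will identify the living infection: FDG reports inflammation on both sides, and fluorodeoxysorbitol gives a false negative for this organism. Culturing the thighs afterwards would confirm that viable bacteria were present only on the right.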